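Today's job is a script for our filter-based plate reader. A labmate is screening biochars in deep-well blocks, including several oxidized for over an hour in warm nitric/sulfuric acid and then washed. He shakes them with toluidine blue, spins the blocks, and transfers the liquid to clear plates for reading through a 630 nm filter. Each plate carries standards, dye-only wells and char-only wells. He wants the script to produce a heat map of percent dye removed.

I should have the script withhold each percentage until that combination of char, dye and pH has been cleared on a scanning instrument. Harsh nitric/sulfuric treatment, like nitric acid alone, can leave biochar shedding soluble fragments after many washes. They apparently bind the dye and move its peak approximately 35 nm redward. Through one filter, a band that has moved looks just like a band that has shrunk. The char-only wells account for the fragments' color, but cannot account for what they do to dye.

Would it matter? For an idealized Gaussian band 80–100 nm wide at half height, that displacement costs about a third of the reading with nothing removed. That is only a calculation, but such an error could create the best hits on the map.

First, I will shake each char in buffer alone, using the screen's dose and timing, then spin it down and note any brown color.

Second, I will take that leachate, the matching test liquid and a dye-only control to the spectrophotometer. This comparison matters most. Once the leachate spectrum is subtracted, the dye peak must have the control's position and shape, within the variation among replicate wells.

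Third, I will make a dye dilution series in solid-free leachate and compare it, blank-corrected, with one in buffer. This check rests on reasoning alone, but a mismatch would expose interference with no solid present.

Fourth, where shape and response hold, the script can compute 100 × (C0 − Cf)/C0 from the control concentration C0 and residual concentration Cf.

Finally, affected wells will be gray, unranked and labeled as unquantifiable, with the leaching and shift noted. Buying another filter would not help, since free and bound dye may absorb differently. He would need validated chromatography with spike recovery, or more gently oxidized char.

The mechanism is inferred and its generality is uncertain, so I will not pass or fail anything on its recipe alone.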